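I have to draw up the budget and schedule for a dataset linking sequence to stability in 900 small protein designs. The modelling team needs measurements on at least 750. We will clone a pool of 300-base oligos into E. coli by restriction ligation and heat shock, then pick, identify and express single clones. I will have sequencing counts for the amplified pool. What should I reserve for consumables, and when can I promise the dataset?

Design frequencies in plated colonies are less even than in the amplicon they came from, even when every insert is the same length. My costs and dates all depend on how many picks will give 750 different proteins, so the amplicon can supply only the most optimistic budget. Its coverage forecast can be too high by about ten percentage points or by nearly half the pool. A flat contingency cannot handle that spread, and paying for more picks retrieves few of the designs that have become very rare.

I will put an extra sequencing run ahead of the main spending.

1. I will hold back plates for picking and scrape others from the same transformation, taking many more colonies than we could ever array.
2. I will sequence the pooled plasmids and the amplicon with minimal additional PCR, and reduce both to the same read depth.
3. I will calculate each design's read share, p, using zero for those not seen, and estimate the fraction of picks, q, that will be pure and error-free.
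4. For each sample, I will sum 1 − (1 − qp)^N over the 900 designs to get the expected number recovered in N picks.
5. I will find where the colony curve clears 750, with room for expression failures. I also need some slack because reads reflect colony size and plasmid yield.
6. I will multiply that N by the cost of picking and identifying a clone, add the assay costs, and use our weekly throughput to set the date.

If only the amplicon curve clears the target, I will schedule several fresh ligations and transformations, combined to give far more independent transformants than picks, followed by another check. The fallback is a smaller resynthesized pool of the depleted designs. Both are unproven fixes, so I cannot hang a deadline on them. I will request the checking money now and commit to the full budget and date once a colony forecast supports them.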